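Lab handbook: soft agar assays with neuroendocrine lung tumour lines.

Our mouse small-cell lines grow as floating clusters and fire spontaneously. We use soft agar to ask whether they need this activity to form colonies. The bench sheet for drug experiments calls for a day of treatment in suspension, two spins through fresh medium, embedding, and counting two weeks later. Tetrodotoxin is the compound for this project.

Following that sheet could make firing appear to suppress colonies, because release from a day's silence can stimulate these cells.

1. Keep 1 µM tetrodotoxin in the agar and every feed, since inhibition must span colony growth.
2. Run vehicle and washed-out wells alongside, to separate blockade from release.
3. Blot for phospho-CREB before, during and after block, because rebound firing is inferred and its duration unknown.
4. Judge dependence from the continuously treated wells. Fewer colonies support it, provided firing stops and a non-excitable line is unaffected.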